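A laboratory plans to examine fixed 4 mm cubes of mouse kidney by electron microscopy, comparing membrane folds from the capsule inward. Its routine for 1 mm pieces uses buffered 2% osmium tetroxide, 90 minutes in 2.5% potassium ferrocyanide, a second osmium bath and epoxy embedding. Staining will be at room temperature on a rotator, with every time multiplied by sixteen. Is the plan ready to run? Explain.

Model answer. The plan stretches every bath by one factor, as though reaching the centre were all that mattered. But while a solution travels inward, the outside is already being treated. If that solution can remove an earlier deposit, the time allowed for the interior is also time spent stripping the exterior.

Here the deposit is osmium, and the bath in question is ferrocyanide, now lasting 24 hours. Folds beneath the capsule could become faint and be undercounted, suggesting a false anatomical gradient. For kidney this is a suspicion, since the evidence comes from brain.

The plan therefore needs a pilot. In brain, ferrocyanide can remove osmium from the surface inward, and very long exposure at room temperature can disintegrate tissue, although short baths can leave thick blocks uneven. Labs disagree about the safe duration, so neither the square law nor a fixed ceiling settles it.

Unless a protocol validated for such kidney blocks can be followed in full, the laboratory should confirm that osmium reaches the centre, then give spare cubes 1.5, 6, 12, 18 or 24 hours of ferrocyanide, with identical later steps. It should compare edge and core by electron microscopy and adopt the shortest time that shows the folds clearly in both.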